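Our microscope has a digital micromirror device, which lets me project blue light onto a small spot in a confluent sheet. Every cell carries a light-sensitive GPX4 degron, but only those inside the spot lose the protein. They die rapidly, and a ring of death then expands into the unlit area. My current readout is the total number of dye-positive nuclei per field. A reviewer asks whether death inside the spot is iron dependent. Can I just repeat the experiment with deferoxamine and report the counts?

That could mislead you twice. Deferoxamine penetrates membranes badly, so it can eliminate the ring while the spot still dies, probably because the lit cells use intracellular iron and spread also needs iron at the cell surface. Your field totals would then suggest partial rescue, while the spot itself would look iron independent. Do not count on soaking the cells for several hours to solve this.

The important change is to use membrane-permeable 2,2′-bipyridyl.

First, prepare a 100 mM stock (15.6 mg/mL in DMSO) and dilute it a thousandfold to 100 µM. The matching vehicle is 0.1% DMSO. Follow a treated, unlit dish for the full recording time, and cut the duration or concentration if the cells suffer.

Next, treat your experimental dishes before projecting the spot, and keep the compound on throughout. Half an hour to an hour ahead is a sensible guess. Give another dish 100 µM deferoxamine to ask whether the ring needs extracellular iron.

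Save the projection mask and a starting image so that each cell is assigned to spot or surroundings in advance. Any fluorescent tag on the construct will disappear along with GPX4. For each region, graph the percentage dead against time, then compare areas under those curves across treatments. Protection inside the spot by bipyridyl is the evidence your reviewer wants, whatever deferoxamine does there.

Finally, add three controls. Bipyridyl is not specific for iron, so corroborate ferroptosis with 3–5 µM ferrostatin-1, given before exposure because late addition may spare only the ring. Show that GPX4 is still lost with chelator present. Project the same spot onto cells with a degron-free construct to assess light damage.

This advice rests on little data, and other labs report mixed outcomes. Where the iron sits is also an inference. Your paired chelator dishes will show whether the distinction applies on your setup.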